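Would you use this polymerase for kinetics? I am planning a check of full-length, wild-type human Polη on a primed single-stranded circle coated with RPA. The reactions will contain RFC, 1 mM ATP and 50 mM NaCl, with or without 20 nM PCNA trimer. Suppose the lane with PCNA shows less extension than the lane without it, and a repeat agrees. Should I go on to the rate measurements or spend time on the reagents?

Best answer: Most people would first repeat the assay with trusted reagents, and that is the right move here. A drop on adding PCNA is normal for Polη whose three PIP boxes have all been mutated. Your enzyme is wild type, which is stimulated under these conditions, so that exception doesn't cover your result.

Set up your preparation beside a verified wild-type lot, each with and without PCNA, at 0.25, 0.5 and 1 nM polymerase. Compare each lot with its own no-clamp lane.

If neither is stimulated, work on the shared components. Use fresh ATP, swap in trusted PCNA and RFC one at a time, and check the template, RPA and final salt concentration. If the verified lot rises while yours falls, check your preparation's identity, concentration and integrity, and repurify if necessary. The original two lanes can't tell you which component is responsible.

Hold off on the kinetics until your wild-type enzyme shows a clear increase with PCNA.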